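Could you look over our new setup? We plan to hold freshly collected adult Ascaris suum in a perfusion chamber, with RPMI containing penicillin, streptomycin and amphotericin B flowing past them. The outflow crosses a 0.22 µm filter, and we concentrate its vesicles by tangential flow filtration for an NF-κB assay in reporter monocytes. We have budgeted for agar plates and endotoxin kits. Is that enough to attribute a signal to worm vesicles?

You also need to control mycoplasma. Gut worms can carry it despite your drugs, and perfusion will not reliably flush it away. It can cross your filter, concentrate with vesicles and activate NF-κB through TLR2. It rarely grows on routine agar and has no endotoxin.

Before loading, wash the worms four times for 15 minutes and three times for an hour, using fresh 0.9% saline at 37 °C. Include 10 µg/mL ciprofloxacin, 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B. Perfuse serum-free medium containing half those concentrations, replacing the reservoir daily. Ciprofloxacin is the essential addition and must stay throughout.

Collect each day's outflow separately for up to three days. Sample upstream of the filter for mycoplasma PCR and plating, and concentrate only collections that clear both.

Keep your endotoxin measurement, and run vesicle-depleted fractions and processed outflow from an empty chamber as controls. Support for this regimen is limited, so compare mycoplasma status, motility and vesicle activity with and without ciprofloxacin in your chamber.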